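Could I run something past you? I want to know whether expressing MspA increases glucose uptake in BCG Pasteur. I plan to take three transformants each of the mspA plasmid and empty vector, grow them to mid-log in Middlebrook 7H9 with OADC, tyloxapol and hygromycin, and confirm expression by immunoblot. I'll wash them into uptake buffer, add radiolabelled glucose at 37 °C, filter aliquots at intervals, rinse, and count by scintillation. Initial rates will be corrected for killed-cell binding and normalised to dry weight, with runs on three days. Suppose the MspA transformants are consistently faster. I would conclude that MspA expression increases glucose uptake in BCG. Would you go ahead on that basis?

Glucose must cross the mycobacterial outer membrane before reaching an inner membrane transporter. BCG lacks MspA and is poorly permeable to small hydrophilic solutes, so adding this porin could plausibly speed uptake. If inner membrane transport were limiting, the effect might be hidden, but that would complicate a negative result rather than produce a false positive.

Carryover deserves consideration because OADC contains glucose, which would dilute the label. However, both strains are washed into the same buffer, leaving little reason for residual glucose to favour the MspA cells. Clumping could distort sampling and trap liquid on filters, but growth in tyloxapol limits aggregation, and dry weight avoids the errors that clumps introduce into optical density and colony counts. Rinsing and the killed-cell correction address bound label, while a constant background would not alter the slope.

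Hygromycin exposure and the plasmid backbone are matched by the empty vector, and a chance mutation is unlikely to explain agreement among three transformants. Metabolism can help retain label or release it as carbon dioxide, but initial rates limit such losses, and retained metabolites still represent glucose taken up. MspA might also act indirectly by altering the envelope or growth. That would matter to a claim that glucose passes through the pore itself, whereas the proposed conclusion says only that expression increases uptake.

None of these risks seems likely to undermine the comparison, so go ahead as planned. Consistently faster rates with confirmed expression would support, with good confidence, the conclusion that MspA expression increases glucose uptake in BCG under these conditions.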